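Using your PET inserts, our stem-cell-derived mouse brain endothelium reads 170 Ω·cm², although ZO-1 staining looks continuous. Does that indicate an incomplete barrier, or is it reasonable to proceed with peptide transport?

It may still be tightening, so check the time since seeding first. Mouse ES-derived brain endothelium needs about a week on inserts, and 170 Ω·cm² (blank-subtracted and area-corrected) is unsurprising around day 3 or 4. Feed daily, maintaining 10 µM retinoic acid, and assay on the plateau, usually within days 5 to 10 and ideally above 300 Ω·cm². Lines vary, so a steady 170 after a week may still be usable. Continuous ZO-1 is reassuring, although it can't establish tightness by itself. What matters is whether passive leak is small compared with your peptide's transport, so I'd build that check into the first run.

- Use at least three inserts per condition, once resistance has plateaued, and exclude any more than about 20% below the batch median. Measure at a consistent temperature, because cooling raises the reading.
- Add a paracellular tracer alongside the peptide, such as 50 to 100 µM Lucifer yellow, or 4 kDa FITC-dextran for larger peptides. A Lucifer yellow permeability of a few times 10⁻⁶ cm/s or less is generally workable.
- Start with 1 to 10 µM peptide, depending on assay sensitivity, and sample at 15, 30, 60 and 120 minutes with gentle shaking at 37 °C. Include a scrambled control, and recheck resistance afterwards, since some peptides open junctions.
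- Run coated, cell-free inserts and measure recovery from both chambers. Peptides often stick to plastic or get degraded, so use low-binding tubes, add 0.1% BSA if your assay tolerates it, and confirm intact peptide by LC-MS if you can.

If the peptide clearly outpaces its control while tracer flux stays unchanged, you have good evidence of selective transport. Competition with excess unlabelled peptide would then support a receptor-mediated route.

If the tracer leaks too quickly, look first for gaps at the insert rim, which a central ZO-1 image would miss, and seed more densely if you find them. If you coat with laminin-511, switch to collagen IV/fibronectin, which tends to give a tighter layer. Otherwise, try about 500 nM hydrocortisone for two days, or astrocyte co-culture. Should background still mask transport, cell uptake after an acid wash gives you a useful comparison that is much less sensitive to leak.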